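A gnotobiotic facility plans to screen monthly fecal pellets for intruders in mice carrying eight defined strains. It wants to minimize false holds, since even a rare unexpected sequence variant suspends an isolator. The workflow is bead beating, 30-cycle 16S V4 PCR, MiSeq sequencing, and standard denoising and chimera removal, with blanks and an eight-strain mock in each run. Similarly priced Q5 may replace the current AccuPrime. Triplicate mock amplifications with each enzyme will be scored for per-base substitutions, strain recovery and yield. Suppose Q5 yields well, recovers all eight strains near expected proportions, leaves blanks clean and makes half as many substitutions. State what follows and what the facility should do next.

A 16S template released from a pellet can leave PCR as a faithful copy, a copy with a substitution, or an incomplete strand that primes on another strain's template and becomes a chimera. The proposed scoring measures the first two outcomes. Scattered substitutions are also the errors that denoising handles best, since they usually get folded back into their abundant parent sequence. Halving them may therefore do little to the number of holds.

Chimeras are harder to dispose of. Eight related templates share conserved stretches, and the late cycles of a 30-cycle reaction give incomplete strands many chances to switch partners. The same junction can form repeatedly, producing a sequence that the denoiser accepts as real. Chimera removal catches many of these, but it can miss those that closely resemble one parent, have several parents or carry an additional error. Each survivor looks like an intruder. Chimera formation depends on processivity, cycling conditions and product concentration, so Q5 could make more or fewer than AccuPrime regardless of its substitution rate.

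The other results do not settle this. Clean blanks argue against reagent contamination, but they contain no templates to recombine. Good yield and recovery argue against poor amplification or serious strain bias, yet a rare chimera would barely move the proportions. What follows is that Q5 amplifies this community well and copies bases more accurately. Whether it causes fewer false holds remains unmeasured, although the mock reads already contain a direct test.

The facility should keep AccuPrime for now and put both sets of triplicates through the production pipeline at equal, routine depth, counting the variants that survive and would trigger a hold. The expected list must include every distinct V4 copy in the eight strains. If Q5 leaves consistently fewer unexpected variants, or both enzymes leave none, switching is reasonable, though a tie at zero shows no reduction in holds. If Q5 leaves more, or the comparison is mixed, the facility should stay with AccuPrime.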